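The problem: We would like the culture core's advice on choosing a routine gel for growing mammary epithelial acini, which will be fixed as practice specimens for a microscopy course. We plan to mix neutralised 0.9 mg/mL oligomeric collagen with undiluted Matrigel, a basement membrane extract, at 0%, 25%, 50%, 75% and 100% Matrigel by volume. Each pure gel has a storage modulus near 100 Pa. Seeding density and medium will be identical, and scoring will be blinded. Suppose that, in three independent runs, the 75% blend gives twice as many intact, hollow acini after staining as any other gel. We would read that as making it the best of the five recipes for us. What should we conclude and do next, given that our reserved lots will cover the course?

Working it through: Changing the Matrigel fraction changes several things together, so the question is whether any of them could make you choose the wrong gel. More Matrigel brings more laminin, growth factors and total protein, while diluting the collagen. The blends also need not sit at 100 Pa just because both pure gels do, since each network is diluted and may alter how the other assembles. These differences would prevent you from attributing the result to composition at constant stiffness. However, they will all come along whenever you make that recipe, so they are part of what you are choosing.

The gels could also differ in how they survive processing. From general knowledge of these materials, Matrigel can soften or disperse during cold handling and formaldehyde fixation, while dilute collagen can contract or detach. The 75% blend might therefore retain more acini, or let them stain more clearly, without growing any more of them. That would matter in a study of lumen formation, but your students need intact, hollow acini after staining, which is exactly what you are counting. A gel that wins by protecting its specimens is just as useful to them.

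That leaves the possibility that the advantage will not carry over to the course. Variation between lots would be the strongest reason to worry, but your reserved lots remove it. A lucky preparation or a hopeful scorer is an unlikely explanation for a twofold lead across three independent, blinded runs with the same seeding density and medium. The margin may shrink somewhat on repetition, and an untested blend might do better still, but you are only claiming the best of these five.

None of these objections undermines your reading, and with that result we would be confident in it. Conclude that 75% Matrigel is the best of the five recipes for your cells, lots and staining procedure. Adopt it, and prepare the course specimens just as you did in the comparison.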